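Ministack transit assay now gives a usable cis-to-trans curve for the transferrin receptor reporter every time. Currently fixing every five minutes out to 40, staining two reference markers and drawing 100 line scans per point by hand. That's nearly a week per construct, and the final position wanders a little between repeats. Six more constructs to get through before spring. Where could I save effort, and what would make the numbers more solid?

Replace the hand-drawn scans with automated centre-of-mass measurements, which should cut days of work and remove the variation from line placement. Lei Lu's GLIM method does this with cargo and two references, usually GM130 and GalT-mCherry. In Fiji or Python, subtract background, segment the ministacks and find each channel's centroid. Project the cargo onto the axis between the references, with cis as zero and trans as one.

Reject overlapping, dim or saturated stacks, and those whose references are too close to define an axis (about 70 nm is a reasonable starting cutoff). Validate on a transferrin receptor dataset you've already scored, then freeze the settings. If segmentation struggles, click the stacks yourself and let the script measure them.

Next, drop to six time points, such as 0, 5, 15, 25, 40 and 60 minutes. Pilot each construct once, because ER exit rates differ and a slow one may need 90 minutes. Stagger the biotin additions in a glass-bottomed multiwell plate so you can fix and stain everything together, then image from saved positions. Two or three constructs per batch is manageable.

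The wandering endpoint may simply reflect weak signal: as cargo leaves, background and nearby carriers pull on the measured position. Recycling transferrin receptor in endosomes can add to that. Forty minutes may also be too early, since late arrivals at the cis face and cargo already in the TGN can average to a false trans plateau. This may not hold in every system, so check whether the position advances once the ER has emptied. Record Golgi intensity alongside position, and estimate the plateau from a fit to the whole curve. Add cycloheximide with the biotin to limit new synthesis, keep the medium at 37°C, and correct channel shifts using multicolour beads each session.

For solid numbers, spread your 100 or so stacks across at least ten cells per point, and run three independent experiments. Fit each experiment separately and report the half-time and apparent plateau, with experiments as your n. Include the transferrin receptor in every batch to reveal day effects.

I'd write the script before collecting anything else, since your existing images will show whether manual scoring caused the wander.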